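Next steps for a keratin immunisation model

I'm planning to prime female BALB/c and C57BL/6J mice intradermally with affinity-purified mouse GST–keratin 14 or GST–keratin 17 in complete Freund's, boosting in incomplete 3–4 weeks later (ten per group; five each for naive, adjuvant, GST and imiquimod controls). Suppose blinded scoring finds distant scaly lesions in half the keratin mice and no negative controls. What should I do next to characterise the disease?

Start with skin histology, then establish whether the mice have keratin-specific autoimmunity and whether it transfers disease.

Record onset, severity and incidence by strain and antigen. Collect lesional and uninvolved skin, serum, draining nodes and spleen from affected mice, unaffected immunised mice and controls. Score H&E sections blind for epidermal thickening, parakeratosis, neutrophil microabscesses, interface damage and blistering, alongside the imiquimod group. Stain for Ki-67, T cells, neutrophils and deposited IgG and C3, and measure IL-17A, IL-22, IL-23, TNF and interferon-gamma. Test antibodies and T cell recall against tag-free keratins, with GST separately. Then transfer T cells or serum into naive mice of the same strain, or deplete CD4 or CD8 cells.

Histology comes first because scaling can reflect psoriasiform, eczematous or lichenoid disease. Comparing affected with unaffected immunised mice shows which responses track the lesions, and transfer or depletion tests which cause them.

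The foreign GST could well supply T cell help that breaks tolerance to the attached keratin, but that would not change this plan. The GST and adjuvant controls are free of lesions, so the keratin portion is needed, and distant skin contains native keratin but no GST to attack. Carrier help would be part of how the model is induced, much as Freund's adjuvant is, so you can go ahead and characterise it with the fusions you have.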